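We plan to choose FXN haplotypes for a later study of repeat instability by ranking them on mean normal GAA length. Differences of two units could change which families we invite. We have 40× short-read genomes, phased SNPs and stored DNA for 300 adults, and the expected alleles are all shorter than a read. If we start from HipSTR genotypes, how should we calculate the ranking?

Start with how a true allele becomes a recorded length. At this Alu-embedded repeat, HipSTR often reports only the short allele in carriers of a longer normal one. Fewer spanning reads is a likely explanation, but the argument needs only the fact that alleles are missed.

Let a fraction p of a haplotype's chromosomes have length L, and the rest length S. Its true mean is S + p(L − S).

If a fraction m of the long alleles is recorded as S, the observed mean is S + p(1 − m)(L − S). Subtracting gives a bias of −mp(L − S).

Purely for illustration, take a ten-unit gap and suppose half the long alleles are missed. A haplotype with only long alleles loses five units, while one with only short alleles loses nothing. Sample size appears nowhere in the bias, so adding people cannot help. You also don't know m, and ExpansionHunter cannot supply the truth because it too is affected here.

You therefore need a measurement that recovers the missing alleles. Since carriers resemble homozygotes, it must cover everyone.

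1. Retain the short reads for SNP haplotypes.
2. Amplify each person's repeat by long-range PCR and check the sizes on a gel.
3. Sequence the purified amplicons by nanopore with one basecalling model. About 3,000 reads through the repeat per person support both allele consensuses, although the minimum isn't established.
4. Call lengths with TRGT and inspect reads, especially where gel, haplotype and call conflict.
5. Size a subset independently by capillary analysis before treating counts as exact.

The last step follows from writing each read's count as true length plus systematic offset plus noise. Depth reduces the noise and leaves any offset, whose size is not established for this repeat.

Calculate the haplotype means from amplicon lengths in all 300 adults, and invite families on that ranking.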